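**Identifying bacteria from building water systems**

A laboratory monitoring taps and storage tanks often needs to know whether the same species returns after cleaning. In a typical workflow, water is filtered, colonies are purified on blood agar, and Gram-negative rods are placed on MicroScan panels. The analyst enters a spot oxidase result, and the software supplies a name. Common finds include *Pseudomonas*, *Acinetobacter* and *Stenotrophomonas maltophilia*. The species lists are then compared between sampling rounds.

The important detail is that *S. maltophilia* may be present while oxidase is entered separately. This species can read positive with one commercial product and negative with another. Since the entry helps form the biotype code, it can turn a correctly read panel into a different non-fermenter, making a persistent organism seem to disappear. The usual controls, *Pseudomonas aeruginosa* and *Escherichia coli*, react too decisively to reveal such borderline behavior.

1. Before sampling, obtain oxidase products from two manufacturers.
2. Try both on the usual controls and, most importantly, on several confirmed *S. maltophilia*. Aim for at least ten from outside the survey, since one strain can easily miss a difference. Use the same overnight blood agar culture for each pair of tests, and observe each product's reading time.
3. Favor the product that leaves *S. maltophilia* negative while detecting the positive control. Agree now that it will settle disagreements, and save any discordant isolate for checking new lots.
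4. If a product giving unexpected positives must stay in use, confirm all its positives with the other. Repeating the same product only repeats its bias.
5. Record both readings, and never choose an entry to suit an expected name. Keep positives on which the products agree, because some strains really are oxidase positive.
6. When a non-fermenter's name conflicts with an independent identification, use the second product before running another panel. Recalculate with the new reading and the original wells. The correct species at a probability of at least 85% points to the oxidase step.
7. Report products and lots. Where reference identities exist, give accuracy before and after retesting, with oxidase errors separated from panel errors.

These precautions rest on limited evidence and are not a validated protocol, so each laboratory should count how often its own products disagree. The cause is unsettled, and the problem has not been reported for other species.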